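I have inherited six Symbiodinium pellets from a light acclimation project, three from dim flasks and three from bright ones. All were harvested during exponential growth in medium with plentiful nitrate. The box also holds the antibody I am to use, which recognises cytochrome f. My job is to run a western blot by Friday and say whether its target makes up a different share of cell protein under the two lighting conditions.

Does the growth medium give me any reason to start over? It would if I were looking for nitrate reductase. That enzyme can be nearly invisible in Symbiodiniaceae kept on abundant nitrate, and I would want starved cells harvested a few hours after getting nitrate back under the lamps. But my target is cytochrome f, a standing component of photosynthetic electron transport that is readily detected in well-fed cells. These pellets represent exactly the conditions I was asked about, so I will use them.

I will extract all six alike, measure protein, and run a short dilution series to find a load within the linear range. Then I will put equal amounts on one gel, transfer, record a total protein stain and probe. For each lane, I will divide the background-corrected band near 32 kDa by the total protein signal. I can then compare dim with bright, counting each flask as one replicate. An empty lane here would send me to check extraction, transfer and detection.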